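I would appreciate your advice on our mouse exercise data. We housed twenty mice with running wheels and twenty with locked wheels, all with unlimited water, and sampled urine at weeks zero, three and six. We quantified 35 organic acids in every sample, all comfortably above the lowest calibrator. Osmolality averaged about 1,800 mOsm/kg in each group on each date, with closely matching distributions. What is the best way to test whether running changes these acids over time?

The conventional route is to express each acid relative to osmolality, and its weakness is the assumption that every signal dilutes with the urine. If runners produce thinner urine than controls, a fixed background or imputed value turns into an apparent exercise response. In that situation, each compound needs vetting before division.

Your groups, however, have matching osmolalities throughout the six weeks. There is no systematic shift in the denominator to masquerade as an effect of running, and all your acids were measurable. You can use the conventional route on the whole panel.

After routine assay quality control, divide each result in µmol/L by that specimen's osmolality in mOsm/kg. This gives roughly µmol/mOsm and adjusts for ordinary differences between voids. Log-transform the ratios and fit a mixed model with wheel access, week and their interaction, including random effects for mouse and, if they shared housing, cage. The interaction answers your question. Adjust for testing 35 acids, and present the estimates as fold changes with confidence intervals.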